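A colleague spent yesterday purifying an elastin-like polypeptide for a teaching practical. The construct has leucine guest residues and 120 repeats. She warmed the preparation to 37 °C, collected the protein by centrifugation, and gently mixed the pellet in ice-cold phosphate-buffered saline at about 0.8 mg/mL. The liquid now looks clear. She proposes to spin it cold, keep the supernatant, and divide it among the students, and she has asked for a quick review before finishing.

A cold spin keeps the product in the supernatant only if cooling has actually redissolved it. That can fail with short, hydrophobic elastin-like polypeptides, which may stay aggregated well below the temperature at which they assembled. The typical case is a leucine construct of about 20 repeats, particularly above roughly 0.4 mg/mL. There, one would keep the warm period brief and bath sonicate on ice before spinning. Even 40-repeat leucine chains can retain particles at around 0.5 mg/mL and above.

Her guest residue and concentration fit that picture, but her chain has 120 repeats. Leucine constructs of about 80 to 160 repeats redissolve on ordinary cooling at concentrations like hers. Gentle mixing was the right choice, and she has no reason to add sonication or extra dilution.

She should finish as she proposed:

1. Keep the tube on ice while the centrifuge and rotor cool to about 4 °C.
2. Make sure that no pellet still clings to the wall, and mix gently a little longer if any does.
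3. Run the usual cold spin to remove insoluble contaminants.
4. Transfer the supernatant to a chilled tube without disturbing the sediment.
5. Measure the protein concentration and run the customary purity gel.
6. Divide the solution into aliquots for the class, keeping them cold while dispensing.

The guidance on chain length rests on one family of tagged constructs, and results from other laboratories are mixed. She can confirm that it applies to hers by giving the cold pellet a spare lane on that same gel, loading an equal fraction of pellet and supernatant. Most of the product should be in the supernatant lane. Her procedure can go ahead unchanged.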